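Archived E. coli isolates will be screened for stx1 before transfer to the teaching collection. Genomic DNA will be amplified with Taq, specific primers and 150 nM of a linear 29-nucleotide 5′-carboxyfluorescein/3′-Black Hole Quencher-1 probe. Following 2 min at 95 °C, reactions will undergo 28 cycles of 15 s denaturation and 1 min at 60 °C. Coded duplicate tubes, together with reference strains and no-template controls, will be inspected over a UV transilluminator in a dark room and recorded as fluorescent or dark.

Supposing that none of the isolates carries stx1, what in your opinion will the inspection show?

The isolate tubes should be recorded as dark, like the no-template controls and any stx1-negative reference, while the stx1-positive reference glows green.

Without the target, the probe has nothing to hybridise to, so Taq's 5′ nuclease does not separate the fluorescein from its quencher. Could 29 nucleotides hold the two far enough apart for intact probe to look positive? That would require the probe to stay extended, at roughly 10 nm. Free single-stranded DNA is a flexible coil, however, and its ends are usually within a few nanometres, close enough for efficient energy transfer and some direct contact quenching. Black Hole Quencher-1 is well matched to fluorescein and emits no light of its own.

Quenching is incomplete, so a faint background is possible, but at 150 nM it should be well below the brightness of cleaved probe. It will also be the same in the no-template tubes, which set the appearance of a negative for the person scoring. The duplicates should agree, and all the isolates should be scored as stx1-negative.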